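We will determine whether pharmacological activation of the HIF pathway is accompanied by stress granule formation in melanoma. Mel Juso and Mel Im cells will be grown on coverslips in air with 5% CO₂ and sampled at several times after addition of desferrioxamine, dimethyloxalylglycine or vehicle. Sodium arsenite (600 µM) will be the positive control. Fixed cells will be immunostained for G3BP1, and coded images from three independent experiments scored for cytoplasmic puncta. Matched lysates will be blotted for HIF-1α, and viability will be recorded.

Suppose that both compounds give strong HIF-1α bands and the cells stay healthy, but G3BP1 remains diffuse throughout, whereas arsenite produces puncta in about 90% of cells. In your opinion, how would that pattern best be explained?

The best explanation is that pharmacological HIF activation is not sufficient to induce stress granules in these two lines at the doses and times tested.

Both compounds stabilise HIF-1α by inhibiting prolyl hydroxylases. Granule assembly depends on a separate event, the stalling of translation initiation, usually through eIF2α phosphorylation. Healthy cells can readily accumulate HIF-1α while continuing to translate. The controls make the negative result convincing: the blots show that the drugs acted, arsenite shows that the cells can form granules and the stain detects them, and the time course makes a missed transient response unlikely.

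Real oxygen shortage might behave differently, because severe hypoxia also inhibits translation independently of HIF. That would matter for a claim about hypoxia, but the question here is explicitly pharmacological. Drug side effects are also an unlikely explanation, since an iron chelator and a 2-oxoglutarate analogue would both have to suppress granules, in both lines. The authors can reasonably conclude that HIF-1α stabilisation by these agents proceeds without detectable G3BP1 granule formation.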